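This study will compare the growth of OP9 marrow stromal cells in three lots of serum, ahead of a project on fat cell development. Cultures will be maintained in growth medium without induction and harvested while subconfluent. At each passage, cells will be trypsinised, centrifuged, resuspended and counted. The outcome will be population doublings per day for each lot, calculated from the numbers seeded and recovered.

Standard practice is to count the pellet and discard everything above it, which can lose cells once a culture contains adipocytes. Those float in some preparations and pellet in others, so differentiated cultures need both fractions inspected.

Our cultures will be uninduced and subconfluent. The cells of interest are therefore lipid-poor progenitors, which pellet, and the upper fractions need no examination. We will aspirate the supernatant as usual, count the resuspended pellet, and compare lots using log2(cells recovered/cells seeded) divided by days in culture.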